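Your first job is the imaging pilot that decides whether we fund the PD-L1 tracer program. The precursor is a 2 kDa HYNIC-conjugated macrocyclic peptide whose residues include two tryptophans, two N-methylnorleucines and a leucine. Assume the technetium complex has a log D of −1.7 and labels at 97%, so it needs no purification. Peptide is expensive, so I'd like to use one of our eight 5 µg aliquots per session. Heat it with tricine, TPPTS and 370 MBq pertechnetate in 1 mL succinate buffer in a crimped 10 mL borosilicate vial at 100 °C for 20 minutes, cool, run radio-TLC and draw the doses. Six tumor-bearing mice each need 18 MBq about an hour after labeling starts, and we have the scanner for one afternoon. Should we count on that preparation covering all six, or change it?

Decay alone leaves us comfortable. With a six-hour half-life, 370 MBq becomes about 330 MBq after an hour, and six doses need 108 MBq, so we must deliver about a third of the batch. Free pertechnetate should take little at 97% labeling, and a crimped vial should retain the liquid during heating. Each dose would nominally be 55 µL containing about 0.27 µg of peptide, a reasonable tracer mass.

That assumes the peptide stays dissolved, though. We would be heating just 5 µg against bare glass with no surfactant or carrier, then drawing it into plastic syringes. A log D of −1.7 argues against precipitation, but it describes the whole complex, including its charged coligands. The tryptophans, N-methylnorleucines and leucine can still present a sticky hydrophobic face. Assuming a typical adsorption capacity of a few tenths of a microgram per square centimeter and 5 to 10 square centimeters of wetted surface, the vial could hold micrograms, which is the scale of our entire supply. The syringes could then retain more.

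Would we notice in time? Radio-TLC only describes what is in the sampled liquid, so it could read 97% with much of the product on the wall, and assaying the whole vial would count that bound activity too. We might first discover a shortage while drawing doses. The threefold margin may well absorb the loss, but nothing here measures it. More peptide would cost aliquots and risk partly blocking PD-L1, whereas a little surfactant costs almost nothing.

I would keep the 5 µg and 370 MBq but include about 0.05% polysorbate 80 in the buffer. Before the scanner afternoon, I would spend one aliquot rehearsing that preparation, confirming that labeling holds and that six syringes each actually expel 18 MBq. I am fairly confident this version will cover all six mice, but I would count on it only after that run.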